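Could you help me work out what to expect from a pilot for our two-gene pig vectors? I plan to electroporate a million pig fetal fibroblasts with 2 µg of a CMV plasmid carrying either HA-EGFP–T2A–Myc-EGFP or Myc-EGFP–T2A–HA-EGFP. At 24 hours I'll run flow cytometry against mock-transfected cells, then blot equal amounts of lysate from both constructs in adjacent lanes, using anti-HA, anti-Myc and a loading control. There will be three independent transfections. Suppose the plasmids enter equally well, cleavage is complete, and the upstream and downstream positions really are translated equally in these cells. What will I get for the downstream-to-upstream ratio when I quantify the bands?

Let's draw the products first. The upstream EGFP keeps most of T2A as a tail of roughly 2 kDa, while the downstream one starts with an extra proline. Each antibody should therefore show one band per lane near 30 kDa, slightly higher when its tag is upstream.

Could the tags distort the comparison? HA and Myc might affect expression a little, and their antibodies will give different signals per molecule, so dividing Myc by HA within a lane tells us little. But we have the swap. We can divide downstream HA by upstream HA in the neighbouring lane, and do the same for Myc, so antibody response and any consistent tag effect on stability cancel. If the leading tag made one construct translate 20% better, we would get about 1.2 with one antibody and 0.83 with the other, and their geometric mean would still be 1.

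What the swap cannot cancel is an effect of position itself, such as the tail or proline changing turnover. To matter at 24 hours, either would have to cut EGFP's half-life from roughly a day to around half that or less. EGFP folds tightly and generally tolerates both additions, so we should expect little difference.

We should get a downstream-to-upstream ratio close to 1, within ordinary blot scatter. We quantify unsaturated bands, allowing for the small size shift, normalise to the loading control, calculate the ratio across constructs for each antibody, and take the geometric mean of the two.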